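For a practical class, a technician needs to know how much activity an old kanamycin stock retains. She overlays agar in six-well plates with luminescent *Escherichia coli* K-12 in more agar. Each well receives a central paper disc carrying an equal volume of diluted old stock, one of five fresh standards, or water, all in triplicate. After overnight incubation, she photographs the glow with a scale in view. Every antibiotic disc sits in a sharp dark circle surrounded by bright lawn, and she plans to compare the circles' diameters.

**1. Which detail decides whether the bright outer lawn matters?**

She measures diameters on an image. Outer survivors cause trouble when a reader sums a whole well and darkness is the sign of antibiotic production. A poorly diffusing compound can then kill the center while the glowing rim makes the well look negative. That kind of screen needs the reporter in broth, with hits called only at instrument background after 24–48 hours to limit false positives from competition.

Her camera keeps the center and edge separate, and the surviving lawn supplies the boundary she needs. Kanamycin also diffuses well enough to give clear zones, and the discs carry no competing organism. The agar overlay is appropriate.

**2. How should she calculate the remaining activity?**

She should use an ordinary zone standard curve. First, she measures each circle in two perpendicular directions, using the same image settings and edge criterion throughout. She averages those measurements and then averages the replicates. Next, she fits the fresh standards to this line:

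Diameter = a + b × log10(concentration).

For the old stock's mean diameter d, the equivalent concentration is 10^((d − a)/b). She multiplies this by the dilution factor, divides by the concentration on the label, and multiplies by 100 to obtain the percentage of activity remaining.

**3. What should she check before reporting it?**

The water discs should give no zone, the agar depth and inoculum should match across wells, and every circle should end short of the wall. The standards should lie close to the fitted line, with the old stock inside their range. If it falls outside, she should repeat it at another dilution. Once these routine checks pass, she can report the estimate and the spread among replicates from the plates she already has.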